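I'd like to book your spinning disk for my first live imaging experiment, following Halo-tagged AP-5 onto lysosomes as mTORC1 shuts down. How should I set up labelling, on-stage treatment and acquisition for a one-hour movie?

I'd shut mTORC1 down by amino acid starvation, which releases it from lysosomes and brings AP-5 on. Avoid Torin1 or rapamycin for this, since they can drive the AP-5 complex off within the hour, at least in HeLa cells, possibly by trapping mTORC1 on the membrane.

Plate cells on #1.5 glass-bottom dishes to reach about 60% confluence, ideally with endogenous or low expression. Label with 100 to 200 nM JF646 or JFX650 HaloTag ligand for 30 minutes, wash three times and allow 30 minutes in full medium. For lysosomes, load 0.1 mg/ml Alexa Fluor 488 dextran overnight and chase for at least three hours.

Book three hours, allowing one to settle at 37°C with humidified 5% CO2. Record five minutes of baseline in complete phenol red-free medium, then exchange three times with warm, pre-gassed EBSS, since residual amino acids blunt the response. Syringes and taped-down tubing save you from nudging the dish.

Use a 60x or 100x oil objective with hardware autofocus. Start with four positions, five planes 0.5 µm apart, once a minute, at 100 to 300 ms and low power. Take both channels at each plane, because lysosomes move. AP-5 is dim, so try binning before raising power.

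Run a full-medium exchange as your handling and bleaching control. If nothing happens, check an unilluminated field for recruitment to test for light damage, and confirm phospho-S6K loss in a parallel dish.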